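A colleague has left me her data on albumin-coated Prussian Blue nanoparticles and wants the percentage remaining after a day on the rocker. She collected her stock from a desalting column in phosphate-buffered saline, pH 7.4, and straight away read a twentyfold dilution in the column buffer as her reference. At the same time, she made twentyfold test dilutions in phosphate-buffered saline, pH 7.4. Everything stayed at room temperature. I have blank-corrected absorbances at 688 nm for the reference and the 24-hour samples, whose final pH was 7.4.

Can I take her stock reading as 100%? That goes wrong when the reference is in water and the samples are in neutral or basic buffer. The rise in pH reversibly shifts the Prussian Blue band and, at pH 7.4, lowers it by about a fifth within seconds, which then gets mistaken for decomposition.

Her stock, though, came off the column in the same saline at the same pH as the test samples, and she diluted the reference in it too. There was no pH jump between them, so any step on mixing should be negligible. The dilution, temperature and wavelength match, the reference was read at the start, and the pH at the end was unchanged.

I will use her reference as it stands and calculate for each tube:

Percent remaining = 100 × A(24 h) / A(reference).

Then I will send her the mean and spread. No correction or repeat run is needed. I will describe the result as an absorbance-based estimate of how much of the material present at the start of rocking is still intact.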